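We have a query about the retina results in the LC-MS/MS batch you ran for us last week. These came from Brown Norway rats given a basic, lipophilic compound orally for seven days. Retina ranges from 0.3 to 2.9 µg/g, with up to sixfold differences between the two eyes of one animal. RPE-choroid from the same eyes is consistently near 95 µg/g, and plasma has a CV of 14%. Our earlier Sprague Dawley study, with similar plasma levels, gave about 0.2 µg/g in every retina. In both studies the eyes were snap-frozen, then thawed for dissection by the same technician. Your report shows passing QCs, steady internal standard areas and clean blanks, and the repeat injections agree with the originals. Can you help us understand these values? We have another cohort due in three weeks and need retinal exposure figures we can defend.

The likeliest cause is transfer from RPE-choroid into retina during thawing and dissection. Basic, lipophilic compounds bind melanin, and just 0.1 to 3% contamination at 95 µg/g would raise 0.2 µg/g to your observed range. That fits the differences between eyes, consistent albino results and passing analytical checks.

For the next cohort, we suggest these changes:

- Fix unfrozen eyes in 2 mL of 10% neutral buffered formalin for 90 minutes at room temperature. This helps retina detach cleanly, whereas even fresh dissection tends to leave pigment. Freeze tissues separately, using clean tools for each.
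- Record and remove visible pigment, and check separation histologically. Melanin absorbance misses contamination below about 1%.
- Fixation loss can be small but depends on the drug, so first compare unseparated posterior segments from fixed and fresh fellow eyes of three or four dosed rats. This cannot exclude retinal loss or movement between layers.

Please treat the current retinal values as upper limits. Drug levels tracking melanin in leftover homogenates would support contamination, although diffusion during thawing leaves no pigment. If recovery is poor or scatter persists, consider imaging mass spectrometry on cryosections.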